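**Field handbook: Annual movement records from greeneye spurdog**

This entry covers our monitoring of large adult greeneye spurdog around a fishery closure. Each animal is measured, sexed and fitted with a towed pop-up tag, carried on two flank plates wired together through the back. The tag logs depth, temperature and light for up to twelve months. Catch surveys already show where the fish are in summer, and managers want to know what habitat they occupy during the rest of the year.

1. **Dissect a size-matched specimen first.** Map the cartilage under the first dorsal spine and its clearance from the vertebrae. This technique comes from common spurdog, has no fixed depth and is untested in greeneyes.
2. **Position the padded plates with their front holes over the spine's base.** Retention depends chiefly on this step. Farther back, both wires would lie in thin muscle, from which they can work loose in some six to seven months.
3. **Take the front hollow needle through the cartilage to the opposite flank.** Firmer resistance helps you recognise the tissue. Avoid the hard spine and backbone to prevent injury.
4. **Insert the rear needle through muscle, one hole spacing behind.** Keep it parallel so that the plates align, then thread and secure the wires.
5. **Keep the harness just long enough to clear the fin.** Extra length risks entanglement.
6. **Account for every early ending.** Death, capture and sensor faults also shorten records, whereas a tag floating with its plates indicates pull-through. Only full-year retention validates the mount for annual use.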